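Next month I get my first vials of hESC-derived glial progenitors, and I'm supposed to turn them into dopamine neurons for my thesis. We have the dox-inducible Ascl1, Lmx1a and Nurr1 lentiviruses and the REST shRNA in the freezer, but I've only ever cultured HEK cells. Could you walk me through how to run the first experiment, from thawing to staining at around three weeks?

Start with a small 24-well pilot, using the supplier's protocol for thawing and recovery. Check now that you have rtTA, which is often a separate virus and is essential for induction. Titre your stocks and arrange lentiviral safety training.

- Coat plates with polyornithine, then laminin and fibronectin (5 µg/mL each).
- Thaw quickly, dilute slowly, spin at 300 g for five minutes and recover for a week in the supplier's glial medium.
- Replate with Accutase at 50,000 cells/cm². Next day, transduce overnight at an MOI of 1 to 2 per virus, skipping polybrene.
- Replace with fresh glial medium and add 2 µg/mL doxycycline, maintaining it throughout.
- On day 3, switch to Neurobasal/B27 with GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and db-cAMP (0.5 mM). Skip the usual NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, which can cut TH yield roughly tenfold in these cells. Even brief CHIR99021 exposure lowers it.
- Half-change every two to three days.
- On day 21, fix in 4% paraformaldehyde for 15 minutes and stain for TH, MAP2 and DAPI.

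Include untransduced and no-dox wells, and stain some starting cells for PDGFRα and MAP2 to catch pre-existing neurons. Expect a minority to become TH-positive, and count them per well and per neuron. Unconverted glia keep dividing in this medium, so stain spare wells for GFAP and Ki67. Lines may differ, so later compare base media with all, none or all but CHIR99021 of those five additives.

These cells tolerate far less than HEKs, so practise on a spare vial, pipette down the wall and never let wells dry.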